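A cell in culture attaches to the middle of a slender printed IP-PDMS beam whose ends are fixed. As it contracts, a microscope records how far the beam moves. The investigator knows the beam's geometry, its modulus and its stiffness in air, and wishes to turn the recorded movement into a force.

Equilibrium in medium gives δ = F/k_wet. Multiplying by the air stiffness therefore returns F × k_air/k_wet, potentially six times the true force. Wetting causes this gap; incubation for two days at 37°C scarcely alters it.

Likewise, a model lacking prestress returns F × k_model/k_wet, perhaps only a third to an eighth of the truth, so it cannot stand in for or adjust a measurement.

Hence, measure k_wet by AFM in liquid along the pulling direction, confirm linearity, and use F = k_wet δ. These ratios come from a single design, so check yours.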